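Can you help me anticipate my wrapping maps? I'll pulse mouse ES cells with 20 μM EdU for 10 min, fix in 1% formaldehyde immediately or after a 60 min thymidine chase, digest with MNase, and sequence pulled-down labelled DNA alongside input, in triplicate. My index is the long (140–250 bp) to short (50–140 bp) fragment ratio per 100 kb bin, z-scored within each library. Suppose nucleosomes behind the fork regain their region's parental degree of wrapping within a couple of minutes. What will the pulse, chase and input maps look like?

The pulse library differs from input first in chromatin age. Its labelled DNA is between zero and ten minutes old, so with recovery in two minutes, roughly a fifth is still maturing, or somewhat more allowing for EdU uptake. That fraction may add short fragments, but a broadly uniform shift or compression disappears on z-scoring. To redraw the map, it would need a distinct regional pattern strong enough to outweigh the mature majority.

The pull-down is a second difference. Longer fragments carry more EdU and are captured more readily, and this need not cancel exactly because thymine content varies between bins. However, when capture is sparse, base composition affects long and short fragments proportionally and drops out of their ratio. When capture saturates, the length bias itself vanishes. Between these limits, a rough estimate of the residual across typical 100 kb bins is a few percent, which matters only if the true regional contrast is similarly slight.

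Finally, input samples the whole cell cycle, whereas labelled DNA comes from S phase. Replication timing changes coverage, but coverage cancels in a within-bin ratio, and asynchronous mouse ES cells are mostly in S phase anyway, with forks covering both early and late regions.

The pulse, chase and input maps should therefore look essentially alike, with the same high and low domains, strong correlations and no progressive emergence of pattern during the chase. The pulled-down maps may be noisier. Their agreement would show that the regional pattern returns faster than the pulse can resolve, although z-scores cannot establish equal absolute wrapping or the two-minute timing.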